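Does a dimmer neuron fire less? In mouse hippocampal slices, cells with the gene Fos induced give weaker calcium signals than their neighbors for the same spikes. The reason is unknown, but imaging probably makes them seem quieter than they are during behavior.

Does a softer gel have a weaker network? Heat-set bean protein gels containing calcium can yield more easily under compression while their stiffness at tiny deformations holds steady, probably because of trapped bubbles. Both readings mislead when groups differ in a side trait that affects them.

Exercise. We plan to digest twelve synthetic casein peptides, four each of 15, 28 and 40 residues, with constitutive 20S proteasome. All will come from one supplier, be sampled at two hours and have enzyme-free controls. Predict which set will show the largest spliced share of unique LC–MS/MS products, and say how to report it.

Solution. These sets differ in geometry, which can affect a reading independently of reactivity. The counterpart of signal per spike, or of bubble content, is w, the fraction of products retaining an original substrate end. Such products are about half spliced, against roughly 13% of the rest, probably because end fragments are more plentiful. Since w falls with length, the 15-mers should lead despite having the fewest pairings, and would wrongly seem the most splice-prone sequences.

Unlike signal per spike, w can be read from the data already collected. Report it for each substrate, with separate terminal and internal spliced fractions, T and I. The overall share is wT + (1 − w)I, and T and I should vary little with length. First, however, remove products whose junctions occur in faulty precursors in the undigested peptide, because digested impurities mimic splicing and evade enzyme-free controls. Confirm key products with independently synthesized substrate.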